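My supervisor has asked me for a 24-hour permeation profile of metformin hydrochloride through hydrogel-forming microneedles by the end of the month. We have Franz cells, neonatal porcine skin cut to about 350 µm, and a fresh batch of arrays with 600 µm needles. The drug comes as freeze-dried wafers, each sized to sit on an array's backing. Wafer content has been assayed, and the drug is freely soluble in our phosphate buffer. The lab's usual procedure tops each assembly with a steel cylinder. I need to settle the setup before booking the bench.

Is the cylinder enough to hold things down? The case where I would distrust a weight is a donor filled with a liquid such as PEG 400. The weight then has to let liquid through to the backing, and a loose basket can allow the needles to come out before skin water has swollen them. That calls for a rigid grid clamped over a spacer.

My reservoir is a wafer, though. The cylinder bears on a solid, the solid bears on the array, and the donor is never flooded. The usual procedure suits this job, so I'll follow it.

1. I'll fill the receivers with degassed buffer, start the stirrers and set the bath to give a skin surface near 32 °C. Metformin's solubility means I need no co-solvent for sink conditions.
2. I'll check each piece of skin for damage, attach it to its donor chamber and rest it on dental wax.
3. I'll press the array in for 30 seconds with a flat syringe plunger.
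4. I'll centre the wafer on the backing and stand the cylinder on top.
5. I'll clamp the donor to the receiver, check for bubbles under the skin, and seal the donor and sampling arm.
6. I'll take the first sample by 15 minutes and continue to 24 hours, replacing each withdrawal with warm buffer. Wafers on skin without needles will run alongside as controls.
7. I'll calculate the cumulative amount at each time as the current concentration multiplied by the receiver volume, plus all the drug removed in earlier samples.

At the end I'll make the routine check that the needles are swollen and still seated, then stain with methylene blue to see the holes. Nothing needs to be made in the workshop, and I can book the bench now.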